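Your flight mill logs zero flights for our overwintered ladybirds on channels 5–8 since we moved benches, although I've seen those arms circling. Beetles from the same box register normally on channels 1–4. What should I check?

Since the arms circle, the fault is in detection, and four channels failing together suggests a shared cable or power lead disturbed in the move. Spin each arm by hand while watching the raw signal, then check these in order:

- Reseat the plug, power and ground serving 5–8, and confirm those channels are enabled in the software.

- If the sensors are optical, shade them, as a window or lamp at the new bench can swamp them.

- Check that each flag or magnet still passes its sensor correctly.

If it's still dead, swap leads with a working channel. A fault that stays with the mill is the sensor or its lead; otherwise it's the logger. Use 1–4 meanwhile, and mark the zeros since the move as missing data.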